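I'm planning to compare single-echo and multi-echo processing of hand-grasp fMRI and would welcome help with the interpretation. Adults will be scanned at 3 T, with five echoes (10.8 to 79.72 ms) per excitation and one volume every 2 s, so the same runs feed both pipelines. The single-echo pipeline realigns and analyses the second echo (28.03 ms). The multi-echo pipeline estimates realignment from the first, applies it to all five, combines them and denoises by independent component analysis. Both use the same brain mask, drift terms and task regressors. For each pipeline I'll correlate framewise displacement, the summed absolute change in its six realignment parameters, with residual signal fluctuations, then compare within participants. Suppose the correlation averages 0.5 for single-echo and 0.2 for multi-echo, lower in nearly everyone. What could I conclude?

Because the same runs feed both pipelines, the actual head movement is identical, and any difference must arise in processing. The first step to examine is realignment, which both corrects the images and supplies the yardstick for judging them. The 28 ms echo has more dropout and BOLD contrast than the 10.8 ms echo, so the two displacement traces will differ somewhat. However, these echoes are acquired only 17 ms apart, and each rigid fit draws on the whole brain. A difference in scale would leave a correlation unchanged. For extra noise alone to turn 0.5 into 0.2, the first-echo trace would have to correlate only about 0.4 with the second. Close agreement is much more likely, particularly as the first echo has the stronger signal. Using one trace for both pipelines would confirm this cheaply.

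Resampling smooths the images slightly, but does so in both pipelines, and the mask and regressors are shared. Echo combination reduces thermal noise, which by itself would tend to make motion-related fluctuations stand out more, so it is an unlikely source of a spuriously low correlation.

Component removal has the other relevant side effect: it can discard real activation along with artefact, especially when movement follows the grasp. Selection by echo-time dependence limits that loss. Even where it occurs, the reduced association with motion remains real, although this measure cannot show how well activation was preserved.

The supported conclusion is that the multi-echo pipeline leaves residual fluctuations substantially less coupled to head motion than this single-echo pipeline, consistently across participants. The remaining correlation of 0.2 suggests that some coupling persists. The improvement belongs to the pipeline as a whole, including its denoising. Attributing it to echo combination alone, or claiming more accurate activation estimates, would need a separate comparison.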